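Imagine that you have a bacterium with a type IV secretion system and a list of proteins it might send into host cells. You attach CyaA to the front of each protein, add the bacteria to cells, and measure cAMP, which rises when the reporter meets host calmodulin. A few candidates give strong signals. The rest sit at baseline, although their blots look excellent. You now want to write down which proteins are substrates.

Beside each of those baseline readings, write "inconclusive". You tagged the front because type IV signals usually lie at the tail, yet some substrates travel efficiently only with CyaA on that tail. A reporter might cover a signal, upset folding or obstruct a chaperone. Your blot sees none of this, and replication just repeats the handicap. Even proteins with a domain in common can favour opposite ends.

So plan two constructs for every candidate, CyaA–candidate and candidate–CyaA, with one promoter and backbone. Check expression, then run each in wild type and a secretion mutant. Uninfected cells and CyaA alone define your background, and a known substrate must show secretion dependence in the same assay.

Never average the pair. If either repeatedly beats background and falls clearly in the mutant, you have evidence of delivery. If both are expressed and silent while controls work, say "translocation not detected", giving orientations and times.

How often does one placement miss a substrate? The evidence is too thin to say, so let your own pairs tell you.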